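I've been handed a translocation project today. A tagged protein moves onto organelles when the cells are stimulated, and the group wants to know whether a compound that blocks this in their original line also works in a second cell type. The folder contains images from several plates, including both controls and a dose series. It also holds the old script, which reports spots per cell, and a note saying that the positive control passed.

That note tells me the script can distinguish off from on. I need it to recognize partly on, and that depends on how these cells arrange the protein. If they make many separate spots, I can keep counting. If they make one or two big ones, the compound could drain much of the signal and leave the number untouched.

So I'll look at the controls first, including whether the script throws out oversized objects. If I find a few big spots, my main measures will be their combined area in each cell and their mean brightness divided by that of the cell's remaining cytoplasm. Spotless cells get zero area and no ratio, so I must track their share too. I'll write this choice down before seeing any treatment p-values.

What else could fool me? The new cells might respond slowly, and the compound might kill cells or change organelle clustering. I need a time course, cell numbers and the organelle channel.

The evidence for switching is narrow, and I can't predict how much counting would miss. I'll ask for a weaker stimulus and see which measures come out intermediate.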